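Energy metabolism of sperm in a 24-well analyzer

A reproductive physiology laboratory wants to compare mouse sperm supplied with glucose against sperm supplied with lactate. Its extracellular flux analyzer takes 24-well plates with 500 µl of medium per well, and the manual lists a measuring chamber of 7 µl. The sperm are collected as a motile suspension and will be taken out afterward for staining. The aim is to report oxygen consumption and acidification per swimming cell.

Each reading arises when a probe descends and encloses a thin layer of medium. Attached cells all lie within this chamber, but evenly suspended cells contribute only in proportion to its volume, here 7/500, or 1.4%. A load suited to attached sperm therefore gives little signal.

The remedy is to raise the concentration while letting the sperm swim. On the Seahorse XFp, 8 × 10⁶ mouse sperm per 200 µl give stable rates, because mixing replaces the oxygen used during each reading. The same concentration here requires 20 × 10⁶ sperm per uncoated well.

That figure is borrowed from one instrument and one strain, so titrate around it. Start with two minutes of mixing, one of waiting and three of measuring. Confirm that raw oxygen rebounds every cycle and untreated rates hold steady. If recovery is incomplete, mix longer or load fewer cells.

Afterward, mix and count each well, then calculate:

Rate per sperm = measured rate / (sperm per µl × 7 µl).

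Using the whole well's count would understate the rate about 70-fold. Settling would bias the chamber calculation upward.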